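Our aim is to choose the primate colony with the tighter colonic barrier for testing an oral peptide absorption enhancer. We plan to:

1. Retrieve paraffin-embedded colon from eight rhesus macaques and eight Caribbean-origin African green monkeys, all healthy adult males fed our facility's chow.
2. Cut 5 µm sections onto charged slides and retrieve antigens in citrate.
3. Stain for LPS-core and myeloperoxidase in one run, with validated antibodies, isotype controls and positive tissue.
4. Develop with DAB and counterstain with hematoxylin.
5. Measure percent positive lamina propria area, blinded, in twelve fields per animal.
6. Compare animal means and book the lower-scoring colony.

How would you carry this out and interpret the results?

Brown signal in the lamina propria can arise in several ways. DAB reacts with residual peroxidase activity in granulocytes and red cells, and macrophage pigment can resemble its product, but the isotype controls should expose both. Fixation and paraffin processing can mask epitopes or extract some free LPS. Common retrieval and a single staining run limit technical variation, although they cannot erase differences in block history. Matching sex, health and chow removes several other explanations.

The larger difficulty is what the LPS antibody selects. Core antibodies generally recognize structures found in Escherichia coli and related enterobacteria, while largely missing the different LPS of abundant anaerobes such as Prevotella and Bacteroides. Two species from separate colonies can carry very different amounts of recognizable LPS despite eating the same food. A colony with few enterobacteria could therefore score low even with a leakier epithelium. Positive tissue and isotype controls would not reveal this, because the antibody would be working correctly. Retained LPS also depends on how quickly each species' macrophages clear it.

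Myeloperoxidase does not resolve the ambiguity. It mainly reports neutrophil abundance, which may be low in both healthy groups and may differ between species for reasons unrelated to permeability. Moreover, neither stain directly measures passage of a peptide-sized molecule, which is the property an absorption enhancer is meant to change. Lower scores would support only less detectable LPS and less neutrophil infiltration.

There is a substantial risk of booking the wrong colony from these stains, and confidence in that concern is fairly high, although the direction of any bias is unknown. The one change is to base the booking on direct permeability, measuring flux of an inert, peptide-sized tracer across fresh colonic biopsies from both colonies in Ussing chambers. The staining can proceed as described, serving as supporting information about the mucosa.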